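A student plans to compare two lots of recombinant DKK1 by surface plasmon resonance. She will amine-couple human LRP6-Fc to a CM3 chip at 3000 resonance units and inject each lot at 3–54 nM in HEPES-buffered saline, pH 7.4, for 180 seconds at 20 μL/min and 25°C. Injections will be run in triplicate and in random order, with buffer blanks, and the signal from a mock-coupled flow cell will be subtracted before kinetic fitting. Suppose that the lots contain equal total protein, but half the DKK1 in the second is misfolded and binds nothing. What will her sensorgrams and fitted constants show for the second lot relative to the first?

The chip responds to DKK1 that can bind, whereas the fitting software uses the concentration she types in. For the second lot, those differ twofold. The question is whether anything in the setup would disturb that simple relationship.

The dextran is negatively charged and DKK1 is basic, so some protein may stick to the matrix or tubing. The short CM3 dextran, physiological salt and mock-cell subtraction should keep this small at 3–54 nM. It would have to rival the specific signal to mislead her, which would probably be evident in the raw reference trace.

Amine coupling will inactivate some LRP6, and 3000 resonance units at 20 µL/min may introduce transport limitation and rebinding. These effects, along with LRP6's multiple binding sites, could bias the absolute constants. However, both lots meet the same surface, and delivery also scales with active concentration, so the comparison survives.

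DKK1 can also dissociate slowly, so she needs a return to baseline between injections, by waiting or by gentle regeneration. Carryover or receptor damage would show up as disagreement among her randomized repeats, and neither should systematically favour one lot.

Each second-lot sensorgram should therefore match the first lot at half the nominal concentration, so that 54 nM looks like 27 nM. Initial slopes will be about half as steep, and responses will be lower, with the gap narrowing towards saturation. Dissociation will be essentially unchanged. A global fit using total protein should give about half the association rate constant, the same dissociation rate constant, twice the KD and the same Rmax, provided there is enough curvature to define it. The folded molecules have unchanged affinity, and entering the active concentration would bring the constants back into agreement.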